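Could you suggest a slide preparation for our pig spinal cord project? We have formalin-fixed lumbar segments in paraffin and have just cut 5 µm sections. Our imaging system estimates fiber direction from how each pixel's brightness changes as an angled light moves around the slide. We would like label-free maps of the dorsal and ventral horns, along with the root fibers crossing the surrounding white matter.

Most people would dewax in xylene first, but that leaves white matter measurable while gray matter, including your horns, fades into noise. Staining only partly repairs the loss. Scan the sections still in paraffin, which probably increases refractive index contrast around fine fibers.

Dry them below the wax's melting point, skip all solvents, and set exposure on the bright waxed tissue. Because support for this advantage is mostly qualitative, confirm that the horns show coherent directions recurring in adjacent sections before you remove any wax.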